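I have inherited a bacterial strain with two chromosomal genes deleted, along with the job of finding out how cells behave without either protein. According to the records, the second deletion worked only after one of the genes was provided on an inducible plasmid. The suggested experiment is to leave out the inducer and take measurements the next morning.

Trouble making this mutant doesn't tell me that it needs the plasmid now, and promoter leak could hide its phenotype. I'll first passage it without antibiotic or inducer, pick the earliest drug-sensitive colonies and confirm the null by PCR. I'll sequence the parent and the strain before and after curing, then test any stray mutation by restoring that gene and by disrupting it separately. Measurements will use unsupplemented medium and plasmid-free controls. Depletion is my fallback if I can't get a reasonably healthy null that lives without suppressors.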